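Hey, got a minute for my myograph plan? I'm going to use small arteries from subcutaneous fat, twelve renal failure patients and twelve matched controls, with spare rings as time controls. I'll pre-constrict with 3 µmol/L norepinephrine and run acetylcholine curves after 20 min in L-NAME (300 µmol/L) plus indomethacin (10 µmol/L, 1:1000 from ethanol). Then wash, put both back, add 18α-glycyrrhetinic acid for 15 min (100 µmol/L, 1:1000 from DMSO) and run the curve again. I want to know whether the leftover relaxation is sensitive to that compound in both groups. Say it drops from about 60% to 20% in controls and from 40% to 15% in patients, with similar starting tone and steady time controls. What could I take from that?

What I'm picturing the myograph reporting is simply force, so anything that weakens the second acetylcholine response would look like inhibition. If the compound did nothing, I'd expect the second curve to resemble the first, apart from fatigue, desensitisation or solvent effects. Could those explain falls of 40 and 25 percentage points? Your steady time controls argue against drift, and similar starting tone rules out a stronger contraction merely being harder to relax. Ethanol is present in both curves, and 0.1% DMSO is very unlikely to remove two thirds of the response, though I'd give the time controls that vehicle too.

Next I wonder whether the leftover relaxation includes nitric oxide that escaped blockade. A little might, but these are substantial inhibitor concentrations, and you restore both after washing. That could affect what you call the response, but it wouldn't create the drop.

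My remaining thought is specificity. At 100 µmol/L, 18α-glycyrrhetinic acid can affect ion channels and smooth muscle as well as gap junctions. Preserved contraction argues against general damage, but doesn't show that the ability to relax is intact. That matters for naming the mechanism, while your question is only about sensitivity to the compound.

So I'd take the result as it stands: most of the relaxation resistant to L-NAME and indomethacin is sensitive to 18α-glycyrrhetinic acid in both groups, consistent with endothelium-dependent hyperpolarisation involving gap junctions. Patients start with less, and their sensitive component is smaller in absolute terms, but the fraction lost is similar, about 63% against 67%. I wouldn't claim that their relaxation depends proportionally less on that pathway. If you later want to attribute it firmly to gap junctions, I'd check that pinacidil still relaxes treated rings and try a connexin-mimetic peptide.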